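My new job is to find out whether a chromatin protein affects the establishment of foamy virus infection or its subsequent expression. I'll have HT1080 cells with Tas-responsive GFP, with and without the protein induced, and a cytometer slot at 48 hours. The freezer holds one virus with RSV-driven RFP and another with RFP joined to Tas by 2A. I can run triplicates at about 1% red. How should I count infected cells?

I should ask what else must happen before each label appears. If my definition of a positive includes a later step, everything that stalls before it will look as though it never began. Yeast repair reporters have this weakness: for unknown reasons, some correctly repaired colonies fail the growth test and get assigned to the wrong pathway.

GFP and the linked RFP both need Tas. Using either to define infection, I would lose silenced genomes from the count and might call an expression block a failure to infect.

So I'll use RSV-driven RFP. Even without inhibition, only about 10% of those red cells turn green at two days, and the linked marker hides the remainder. I'll record red titer and green share separately, expecting an inhibitor of the internal promoter to show mainly in the share. For 400 double positives at 1% red I need 400,000 cells, or four million if the share drops to 1%, so I'll pilot each condition. Since red titer can also fall with reduced expression, I'll test integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control.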